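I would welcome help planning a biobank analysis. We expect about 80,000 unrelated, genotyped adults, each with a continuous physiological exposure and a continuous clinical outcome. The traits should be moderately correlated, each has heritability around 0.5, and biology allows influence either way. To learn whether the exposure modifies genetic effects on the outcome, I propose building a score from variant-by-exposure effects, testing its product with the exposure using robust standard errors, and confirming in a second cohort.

A heritable exposure can carry the outcome inside it. If your outcome Y modifies genetic effects on your exposure E, then E includes g×Y, where g is a genetic value. Your interaction score picks up g, and multiplying it by E produces roughly g²×Y, which covaries with Y. When that reverse interaction explains around a tenth of E's variance, you consistently get false positives. I would not expect robust errors or a second cohort to rescue you, since the covariance is built into the predictor.

The essential change is to multiply by E's additive polygenic score, which has no g×Y term. This keeps false positives near 5%, and also prevents those that arise when Y's residual variance depends strongly on E.

1. Divide the cohort into 64,000 for discovery and 16,000 for testing.
2. In discovery, run a variant-by-E scan of Y and an additive scan of E.
3. In the test set, calculate Y's additive score S_add, its interaction score S_int, and E's additive score S_E.
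4. Fit Y ~ S_add + E + S_int + S_int×S_E + covariates, and test the product. Measured E remains as a main effect.
5. Exchange the traits and redo both scans and the test. Correct for both directions and any further pairs.
6. On your genotypes, simulate no interaction, a plausible forward interaction and a plausible reverse one. Match the heritabilities, correlation, skew and residual variance pattern, and measure false positives and power for both products both ways.

Your sample size and heritability should give adequate power for a large interaction. I am less confident about small effects, skewed traits or interactions running both ways at once, so add those scenarios. Even a clean one-way result would be tentative, as the opposite effect might have gone undetected.

Make S_int×S_E the primary test, and commit now to claiming no direction unless step 6 shows about 5% false positives and useful power in each.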